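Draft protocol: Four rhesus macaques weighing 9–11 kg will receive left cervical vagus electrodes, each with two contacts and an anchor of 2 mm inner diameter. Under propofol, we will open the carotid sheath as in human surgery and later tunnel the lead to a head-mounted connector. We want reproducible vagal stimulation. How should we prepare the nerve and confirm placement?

Comments: Compression is the obvious worry, but 2 mm helices suit animals of this weight.

What needs attention is that the target is identified by landmarks borrowed from another species. Structures that lie apart in one may share a covering in another, and a device placed around that covering acts on both.

The rhesus sympathetic trunk usually runs beside the vagus and sometimes merges with it. Keeping the epineurium intact can therefore enclose both, and limited evidence shows that this can reverse the cardiac response. You would record a mixed effect as vagal. Please add these steps.

1. Bluntly free about 3 cm of vagus and follow the trunk throughout under magnification. If you cannot find it, suspect fusion.
2. Dissect a distinct trunk away. If it is merged, delicately open the shared covering and separate the nerves without injuring fascicles.
3. Seat the contacts, then the anchor, with the trunk outside every coil.
4. With the animal breathing spontaneously, give 30-second biphasic trains at 30 Hz and 100 µs per phase, increasing from 0.2 mA. Expect breathing to slow by over 20%, usually at 0.8–1.2 mA, with little cardiac change.
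5. If heart rate rises, look for enclosed sympathetic tissue, reseat and retest.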